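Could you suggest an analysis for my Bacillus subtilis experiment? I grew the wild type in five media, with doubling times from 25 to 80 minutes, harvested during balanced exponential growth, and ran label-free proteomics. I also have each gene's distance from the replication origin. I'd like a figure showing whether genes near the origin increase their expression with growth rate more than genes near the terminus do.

Your five media alone could flatten or even reverse the positional trend, because a gene's slope frequently changes sign between studies. Add all available wild-type, steady-state B. subtilis datasets with growth rates spanning twofold or more. Fit ln(copy fraction) versus growth rate separately in each, then average every gene's slopes, weighting each by one over its squared standard error. Plot that average against distance from the origin. Finally, repeat everything on random subsets of conditions, about 100 per subset size. If the correlation hasn't leveled off when all conditions are included, the real relationship is probably stronger.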